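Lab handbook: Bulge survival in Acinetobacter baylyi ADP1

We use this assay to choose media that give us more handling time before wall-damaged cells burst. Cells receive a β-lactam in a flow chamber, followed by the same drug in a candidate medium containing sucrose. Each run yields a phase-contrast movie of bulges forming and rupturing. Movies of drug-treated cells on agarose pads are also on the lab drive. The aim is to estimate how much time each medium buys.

Perfusion alone can lengthen apparent survival. An attached bulge grows, raising its membrane tension until it bursts, but one detached by flow stops growing and can persist whatever happens to its cell. Steps 1 and 4 therefore matter most.

1. Pair each candidate with a sucrose-free run using the same chamber, flow rate, drug and medium switch. A comparison with pads would mix the benefit of sucrose with the effect of flow.
2. Take frames no more than two seconds apart to catch brief events. Keep filming long enough to follow bulges lasting tens of minutes.
3. Begin timing when the fitted radius passes a fixed, resolvable value, such as 0.2 μm, so all runs share a starting point. For cells with several bulges, use the first to burst.
4. Inspect the connection throughout. Mark a bulge as detached if a gap appears or it moves on its own, and examine any that stall. Then log bulge and body separately, because a surviving sphere says little about its parent.
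5. End timing at rupture and take the radius from the frame before. Tally events under one frame or one second, whichever is longer, separately. Censor bulges that drift away or remain at the end, since you never saw them burst.
6. Tabulate the detached fraction for each medium, with lifetimes including and excluding detached bulges. Analyze detachment as a competing outcome. Long-lived bulges have more chances to separate, so merely discarding them skews the remainder.
7. Use bootstrap intervals and distribution-free tests, since lifetimes tend to be roughly exponential.

These precautions rest on limited E. coli observations and are not a validated correction. Check their relevance to ADP1 by plotting radius over time for the longest survivors. A plateau after separation points to detachment. If connected bulges also outlive those on pads, look for other chamber differences and repeat with less flow or none.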